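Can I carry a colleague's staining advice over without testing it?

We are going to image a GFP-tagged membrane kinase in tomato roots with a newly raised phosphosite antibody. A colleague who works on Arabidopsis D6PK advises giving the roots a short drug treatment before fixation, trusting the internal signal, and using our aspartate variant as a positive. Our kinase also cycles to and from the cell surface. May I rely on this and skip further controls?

No. The advice is sound for the phospho-S310/S311 antibody in Arabidopsis roots overexpressing YFP–D6PK. There, brefeldin A makes internalized wild-type protein stain, while untreated wild type gives no antibody signal at the cell surface and the aspartate variant does. You are changing the protein, the antibody and the species, so you have a starting protocol that still needs checking.

In particular, a phosphosite antibody need not recognize aspartate. Find out by blotting that variant next to wild-type, phosphatase-treated and alanine proteins. Use it as a detection control if it binds, or as a negative if it doesn't.

Then incubate roots in 10 µM brefeldin A for 30 minutes, with a parallel mock. Confirm from GFP that your kinase moves inward, and measure how well the antibody colocalizes with it. Treat a knockout lacking the kinase and any epitope-sharing relatives in the same way, because internal signal could be background.

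Adopt the protocol when binding proves phosphate-dependent and the new internal staining follows GFP without appearing in the knockout. With those results, go ahead even if untreated membranes stay dark.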